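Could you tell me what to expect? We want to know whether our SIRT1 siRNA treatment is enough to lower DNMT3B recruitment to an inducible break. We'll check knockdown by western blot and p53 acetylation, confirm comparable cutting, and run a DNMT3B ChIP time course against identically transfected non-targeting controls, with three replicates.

Your blots describe the whole cell while your readout concerns one locus, and a small surviving pool can sometimes meet a small local demand. SIRT1 can indeed still reach a break after an impressive knockdown. That misleads people when they take an unchanged outcome as proof that the protein is dispensable.

You, however, are asking what this treatment achieves. Whatever SIRT1 survives is part of the treatment, and measuring it couldn't change whether DNMT3B went down. I would expect a marked fall, since partial SIRT1 depletion can nearly abolish DNMT3B recruitment, although the evidence comes from just one engineered locus. Go ahead with your time course, and report the difference as the effect of the siRNA.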